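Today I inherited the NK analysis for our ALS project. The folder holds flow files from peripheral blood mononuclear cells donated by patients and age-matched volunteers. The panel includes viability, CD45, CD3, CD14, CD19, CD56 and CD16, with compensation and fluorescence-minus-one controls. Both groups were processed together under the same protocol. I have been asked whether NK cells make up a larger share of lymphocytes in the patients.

ALS and NK counts remind me that microglia and macrophages can be NK1.1-positive in symptomatic SOD1-G93A mouse cord, inflating a CD45+CD3−NK1.1+ gate. Results on that are mixed, and with mouse cord I would check by separating myeloid lineages first. These files are human blood, though. They contain no microglia, and NK1.1 plays no part in the panel, so conventional gating is appropriate.

I will check compensation, select live CD45+ singlets and draw the lymphocyte gate. After excluding CD14+ and CD19+ events, I will count CD3−CD56+ cells as NK cells, placing boundaries with the controls. CD56 intensity and CD16 will let me describe the usual subsets.

For each donor, the result is 100 times the NK events divided by all live lymphocyte events. I will gate with diagnoses hidden, then compare groups using one value per person and give a confidence interval. I can report that as circulating NK frequency without ordering any extra stains.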